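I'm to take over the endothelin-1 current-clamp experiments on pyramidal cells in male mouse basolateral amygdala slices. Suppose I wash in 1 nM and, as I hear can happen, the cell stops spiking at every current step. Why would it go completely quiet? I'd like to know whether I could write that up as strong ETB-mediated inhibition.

That dose does wipe out evoked spikes here, but the reason is unresolved. It could be maximal neuronal inhibition, injury or vascular disturbance. Nanomolar doses also seem to tighten vessels and make recordings unsteady. ETB dependence is established for the partial drop at 200 pM, and I can't stretch that to total silence.

I'll work at 200 pM first. I'll call silence at 1 nM inhibition only if the tissue stays put, resting potential and input and series resistance indicate a sound recording, and extra current or washout brings spikes back.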